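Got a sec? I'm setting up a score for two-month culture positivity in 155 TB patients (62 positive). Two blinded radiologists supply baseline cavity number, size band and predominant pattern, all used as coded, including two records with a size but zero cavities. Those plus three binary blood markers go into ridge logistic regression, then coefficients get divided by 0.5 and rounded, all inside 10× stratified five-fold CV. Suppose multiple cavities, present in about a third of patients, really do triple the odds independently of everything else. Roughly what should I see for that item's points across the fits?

The thing to watch is where ridge leaves the coefficient relative to your rounding boundaries. Tripled odds means ln(3), about 1.10, or 2.2 points, assuming a yes/no item on its original scale. Anything from 0.75 to 1.25 rounds to 2. Moderate shrinkage might leave roughly 0.8–1.0, with some credit shared with correlated items such as cavity size.

The two contradictory records won't change that picture. With about 50 patients in the multiple-cavity group and 100 outside it, even if both belonged in the other group they'd move the coefficient by only around 0.1 or less. That could tip a borderline fit, but ordinary variation between folds is larger, roughly 0.15–0.2.

So expect mostly 2 points, with some 1s and the occasional 3, and more 1s if the penalty is strong. Your cohort's own estimate has a standard error of roughly 0.35–0.4, and the fits share most of their patients, so they may lean high or low together, but 2 is the best bet.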